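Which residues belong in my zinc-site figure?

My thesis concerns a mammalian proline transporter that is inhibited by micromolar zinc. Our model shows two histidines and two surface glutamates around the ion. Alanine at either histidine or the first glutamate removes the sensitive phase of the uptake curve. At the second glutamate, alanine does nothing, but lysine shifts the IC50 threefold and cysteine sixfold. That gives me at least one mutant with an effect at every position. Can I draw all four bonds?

Best answer: Draw the first three as supported by mutagenesis, assuming those mutants express and transport adequately, and leave the fourth unassigned.

Counting any effect as a hit is too generous. Alanine asks whether the native side chain is needed, and here it isn't. Lysine and cysteine each introduce something new: a positive charge that can act from afar, or a thiol that can make its own zinc contact. You could see those shifts even if the model had put the wrong residue beside the ion.

Here is how I would resolve it.

1. Map the glutamate and alternative ligands in every available conformation, recording the domain and solvent exposure of each.

2. Make alanine mutants of the alternatives. Where alanine is silent, add lysine and cysteine, plus glutamate if the original is aspartate. An entirely silent series strengthens the case for dropping a candidate, while modest shifts do not establish it.

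3. Verify surface expression and activity, then collect curves spanning submicromolar to millimolar zinc. Include wild type, and use one of your histidine mutants as the background control.

4. Test a one-component curve against v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). The left side is uptake divided by uptake without zinc. K1 and K2 are the IC50 values of the sensitive and insensitive phases, and f is the sensitive fraction. Tabulate both K1 and f, because inhibition can become deeper while losing potency. A single phase may mean either no site or full inhibition through it, so compare it with the control.

5. Look for experimental structures with zinc bound. If you simulate, begin without imposed zinc bonds, and don't treat stability as proof.

Your legend can say that the second glutamate's side chain is unnecessary for inhibition and its modelled contact remains in doubt. Experience across labs is mixed, and real ligands are occasionally expendable, so check the candidates' distances to zinc in a structure before making a firmer claim.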